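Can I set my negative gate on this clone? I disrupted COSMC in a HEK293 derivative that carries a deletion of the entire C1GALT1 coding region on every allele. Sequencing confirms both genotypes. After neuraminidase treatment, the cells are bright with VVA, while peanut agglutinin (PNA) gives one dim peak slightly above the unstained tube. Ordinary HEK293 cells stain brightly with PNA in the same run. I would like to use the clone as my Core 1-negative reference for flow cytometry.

Yes, you can treat that dim peak as background and set your gate on it.

Weak PNA staining deserves a second look when human cells have lost COSMC but still make the Core 1 synthase, C1GALT1. In such cells, COSMC2, a homolog once presumed to be a pseudogene, appears able to serve as an inefficient replacement chaperone, so a little real Core 1 may survive. Your clone, however, has no C1GALT1 coding sequence. A backup chaperone has no enzyme to help fold, and knocking out COSMC2 would add nothing here.

The small shift above the unstained tube is therefore binding unrelated to Core 1, which is what a negative reference should capture. The bright wild-type cells show that the PNA worked, and the VVA result fits the expected accumulation of Tn.

Give the reference and your samples the same neuraminidase treatment, lectin concentration and detector settings. Select live single cells, place the threshold at the upper edge of the clone's PNA peak, and go ahead with your analysis.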